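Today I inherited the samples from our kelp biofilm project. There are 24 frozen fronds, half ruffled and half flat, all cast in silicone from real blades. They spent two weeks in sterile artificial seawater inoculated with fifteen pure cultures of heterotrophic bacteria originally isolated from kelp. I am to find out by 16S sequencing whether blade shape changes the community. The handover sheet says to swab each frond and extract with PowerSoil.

I should check whether swabbing is suitable before I thaw anything. On real seaweed, a swab damages the outer cells and picks up chloroplast DNA, which competes with bacterial templates in the PCR. Bead-beating can worsen that carryover, and kelp also contributes inhibitors such as alginate. Those would be my reasons for washing the cells off and spinning away host debris first.

These fronds are silicone, though, and their water received only cultured heterotrophs. There are no host cells to rupture, no algae to supply chloroplasts and no kelp tissue to shed inhibitors. A separation would add handling and lose cells for no gain, so I will follow the handover sheet.

I will swab an equal area at matching positions on every frond, using the same pressure and number of strokes. Each tip will go straight into a PowerSoil bead tube, where the beating will help open tougher bacteria. I will mix both shapes within extraction batches and include an unused swab and a reagent blank. Then I will sequence at our normal depth and compare ruffled with flat.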